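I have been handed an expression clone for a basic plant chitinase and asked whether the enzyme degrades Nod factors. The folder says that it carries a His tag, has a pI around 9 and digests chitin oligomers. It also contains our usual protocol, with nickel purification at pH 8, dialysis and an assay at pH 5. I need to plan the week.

Would I believe a blank result from that protocol? No, because chitin digestion can persist under conditions that mask Nod factor cleavage. I will therefore extract at pH 7.5, immediately give the eluate an equal volume of glycerol, and take it to pH 7.0 with acetate. Then I will assay it fresh in pH 7.0 phosphate. I can cross out dialysis, provided I dilute the imidazole heavily. I cannot tell which change counts, so I need them all. They may not suit every chitinase, so if nothing happens I will compare pH 5, 6 and 7.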